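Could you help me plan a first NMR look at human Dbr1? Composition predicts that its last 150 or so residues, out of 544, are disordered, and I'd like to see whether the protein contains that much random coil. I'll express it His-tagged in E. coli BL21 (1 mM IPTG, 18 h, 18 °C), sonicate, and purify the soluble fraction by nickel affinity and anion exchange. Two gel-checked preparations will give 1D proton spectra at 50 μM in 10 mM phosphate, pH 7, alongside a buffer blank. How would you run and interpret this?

At roughly 62 kDa, Dbr1's folded core will give broad lines, whereas a mobile 150-residue tail will give sharp, poorly dispersed ones. Misfolding in E. coli could add coil signal, but misfolded protein mostly aggregates and is lost. Soluble material grown at 18 °C and eluting as a discrete anion-exchange peak is unlikely to contain enough to mimic a quarter of the sequence, and the spectrum itself reports on the core's fold.

Exchange thoroughly into phosphate, add 5–10% D₂O and DSS, and record at 600 MHz or above, at 15–25 °C. Use water suppression and roughly 512–1,024 scans, treating both preparations and the blank identically.

Broad methyl signals below 0.5 ppm and amides beyond 8.5 ppm indicate the folded core. If both preparations also show intense, narrow signals near 0.9 and 8.0–8.5 ppm, well beyond what a short tag could supply, conclude that Dbr1 contains substantial random coil, consistent with your prediction. Treat the amount as approximate, since sharp lines dominate visually, and the location as inferred from the sequence.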